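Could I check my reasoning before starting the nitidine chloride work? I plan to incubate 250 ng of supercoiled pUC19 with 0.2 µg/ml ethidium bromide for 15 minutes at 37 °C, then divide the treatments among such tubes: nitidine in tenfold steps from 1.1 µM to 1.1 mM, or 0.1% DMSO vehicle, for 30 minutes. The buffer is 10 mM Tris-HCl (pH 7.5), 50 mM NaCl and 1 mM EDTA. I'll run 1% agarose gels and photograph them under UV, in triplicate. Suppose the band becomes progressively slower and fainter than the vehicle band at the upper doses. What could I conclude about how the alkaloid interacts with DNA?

Nitidine is a flat aromatic cation, so it could plausibly insert between base pairs, unwinding the plasmid and competing with ethidium. That would make the band both slower and fainter.

Ethidium also unwinds DNA, but yours is only about 0.5 µM and is identical in the vehicle tube. It may shift the baseline, but it cannot by itself produce a trend with nitidine dose.

The top doses deserve more care. Reaching 1.1 mM in 0.1% DMSO would require an unrealistic 1.1 M stock, so check solubility and match the vehicle to the solvent actually added. Precipitation could remove DNA from the band, although it would tend to give smearing or material in the wells instead of an orderly shift.

With discrete, progressively slower bands, you could conclude that nitidine binds DNA in a dose-dependent way, most likely by intercalation with displacement of ethidium. The gel alone does not prove that mode, because external cation binding can also slow DNA and fading can include quenching. Nor does fading demonstrate cleavage, which should give separate nicked or linear bands. A topoisomer unwinding assay or viscometry would confirm intercalation.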